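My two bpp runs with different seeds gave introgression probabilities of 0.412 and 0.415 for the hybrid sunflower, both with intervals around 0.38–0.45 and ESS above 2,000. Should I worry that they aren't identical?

No, those runs agree well enough. Different seeds draw different samples from the posterior, so the means will never match exactly. A gap of 0.003 is tiny beside an interval 0.07 wide, and both runs tell you that about 41 percent of the ancestry comes from that parent.

The gap is a little larger than an ESS of 2,000 would predict, so the ESS may be somewhat optimistic, but that affects only the third decimal place. To finish up:

1. Overlay the traces in Tracer and confirm that neither drifts, and that the thetas and divergence times also agree.

2. Pool the samples after burn-in, keeping just one header line, and recalculate the mean and interval.

3. Check which parental branch phi refers to, since the other parent contributes one minus phi and the two are easy to swap.

You can then report about 0.41, with an interval of roughly 0.38 to 0.45, from two independent runs.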